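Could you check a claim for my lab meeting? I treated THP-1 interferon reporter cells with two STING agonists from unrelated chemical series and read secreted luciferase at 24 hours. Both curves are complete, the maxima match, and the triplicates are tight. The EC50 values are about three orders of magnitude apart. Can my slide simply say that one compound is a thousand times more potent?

Repeat both full curves at 8 and 24 hours before interpreting that gap. Luciferase accumulates, and a slower agonist can keep gaining apparent potency after a faster one settles, so the ratio can move tenfold or more despite excellent curves. Extend the dilutions to allow a 100-fold shift, and calculate EC50_B / EC50_A at each time across independent experiments. Compare onset by following STING phosphorylation at each compound's EC80, noting when you defined that dose. If the ratio moves, add times and report each separately. For now, write "at 24 hours; the gap could be very different at other times."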